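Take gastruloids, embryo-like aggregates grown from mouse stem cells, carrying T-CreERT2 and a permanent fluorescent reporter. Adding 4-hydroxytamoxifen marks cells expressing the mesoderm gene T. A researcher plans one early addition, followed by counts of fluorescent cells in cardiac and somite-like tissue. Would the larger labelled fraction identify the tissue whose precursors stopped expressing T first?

A cohort's labelled fraction is F = 1 − exp(−R), where R is its recombination rate summed over the exposure. A large F therefore need not mean early. Indeed, early tamoxifen in T-CreERT2; Ai14 mouse embryos marks about a third of first-departing ventricular muscle but most later atrial and outflow muscle. Gastruloids, if similarly biased, would be ranked backwards.

However, R becomes zero when drug arrives after a cohort's Cre is gone, so disappearance carries the order.

Test the early addition alongside vehicle. If both tissues label only with drug, try successively later additions in separate cultures, and rank first whichever loses label first.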